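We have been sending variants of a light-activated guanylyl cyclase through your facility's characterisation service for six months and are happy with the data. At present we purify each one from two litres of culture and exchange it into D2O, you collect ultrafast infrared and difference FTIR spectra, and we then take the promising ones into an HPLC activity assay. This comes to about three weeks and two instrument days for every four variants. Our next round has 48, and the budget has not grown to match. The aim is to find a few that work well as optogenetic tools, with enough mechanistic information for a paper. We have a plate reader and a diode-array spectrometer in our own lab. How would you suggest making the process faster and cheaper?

I'd reverse the order, screening all 48 for activity in your own lab and sending us only the best few. Dark activity, light activity and recovery time decide whether a variant is a useful tool, and none of them needs infrared or D2O.

1. Grow 25 to 50 mL of each variant and purify in parallel on affinity spin columns or a filter plate. Include wild type in every batch.
2. Use the diode array to measure chromophore loading, the change under sustained light and dark recovery. Keep the readings short, because its lamp can drive the photocycle.
3. Measure activity under continuous light and in the dark in plates, using pyrophosphatase and malachite green to detect the pyrophosphate released. Start around 0.2 to 0.5 mM GTP with 5 mM MgCl2, take three or four time points, and set up under a safelight. Include a catalytically dead variant, since contaminating GTPases also release phosphate.
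4. Confirm the best eight to ten by HPLC, with longer dark incubations, several light intensities and ATP as a selectivity check. Rank on absolute rates as well as fold activation, and move the leaders into cells early.
5. Scale up four to six for difference FTIR, including one or two informative failures, such as a variant that photocycles but doesn't activate. Reserve ultrafast infrared for the two or three whose early photochemistry seems altered.

At your present pace, 48 variants would take 36 weeks and 24 instrument days. I'd estimate eight to ten weeks and about three instrument days this way, excluding cell work. Run a few already characterised variants through first to check that the screen reproduces their HPLC ranking.

If yours is a BLUF cyclase, give spare wells to any variants dropped on infrared alone, as they could still be active. A light state too scarce to see after one flash may build up under continuous light, and protein already switched on in the dark cancels out of difference FTIR.

If the plate assay background is too high, use a cGMP ELISA, which costs more but works in lysates. With an autosampler, a short HPLC method could also handle the whole screen and save you developing a new assay.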